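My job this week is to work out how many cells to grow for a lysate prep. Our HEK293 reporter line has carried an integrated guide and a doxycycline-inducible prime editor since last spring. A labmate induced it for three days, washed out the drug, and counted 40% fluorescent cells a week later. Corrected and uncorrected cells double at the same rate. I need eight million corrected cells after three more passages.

These fluorescent cells arose when an editor already in the genome was switched on. I would distrust an early percentage after PEI transfection, where edited cells can fall behind, apparently because they absorbed the most reagent and DNA. Nothing was transfected for this run, so that burden is absent. With an inherited edit and equal growth rates, I can carry 40% forward. Eight million divided by 0.40 gives twenty million total cells. I will add my normal handling margin and expand as usual.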